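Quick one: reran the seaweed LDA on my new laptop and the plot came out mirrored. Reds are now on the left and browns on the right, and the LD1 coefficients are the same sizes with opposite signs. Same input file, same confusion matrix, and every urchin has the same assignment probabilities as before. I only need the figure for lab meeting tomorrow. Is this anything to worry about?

No, nothing is wrong, and the figure is fine to use. The sign of a discriminant axis is arbitrary, so multiplying all the LD1 coefficients by minus one describes exactly the same separation. Your new laptop probably has a different linear algebra library or package version that happens to return the opposite sign. The identical confusion matrix and assignment probabilities confirm that you have the same model.

If you'd like it to match your earlier slides, multiply the LD1 scores by minus one before plotting. Do this for both the seaweeds and the urchins, along with any centroids, loading arrows or coefficients you show, so that everything stays consistent. Ellipses calculated from the flipped scores will follow automatically. Reversing the x axis is quicker still, using scale_x_reverse() if you're in ggplot2, although the tick labels will then run backwards. Either way, check any labels you positioned by hand and any caption that says left, right, positive or negative.

To keep the orientation fixed in future, add a line after fitting that checks the mean LD1 score of the reds and flips the scores and coefficients whenever it is negative. That will put the reds on the right on any machine, and you can anchor LD2 in the same way.

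For tomorrow, you can also just show it as it is. If anyone remembers the old version, tell them that the axis direction is arbitrary and every urchin is classified exactly as before.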